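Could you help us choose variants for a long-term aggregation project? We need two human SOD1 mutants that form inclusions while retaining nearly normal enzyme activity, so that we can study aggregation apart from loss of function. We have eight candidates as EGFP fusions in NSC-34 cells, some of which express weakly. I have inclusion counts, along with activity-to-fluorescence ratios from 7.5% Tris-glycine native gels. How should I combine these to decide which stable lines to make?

Remeasure activity before choosing, because your current ratios could favor the very mutants you want to exclude. Mouse SOD1 from NSC-34 cells migrates almost alongside SOD1-EGFP in that gel system, contributing activity but no green signal. A faint, defective fusion could therefore pass as normal.

1. Rebuild the candidates, wild type, and an inactive G85R control with tdTomato, which separates well enough from the host enzyme to quantify.
2. Repeat the gels with an untransfected lane, scanning fluorescence before NBT/riboflavin staining. Establish linear loading for both readouts by dilution.
3. Proceed only when the untransfected and G85R lanes are free of clearing at every fusion position, adjusting gel strength or run time as needed. The case for tdTomato is qualitative and comes from one experimental system, so your controls must confirm it.
4. Calculate background-subtracted fusion clearing over matching fluorescence, using the same species throughout and omitting the host band. Normalize within each gel to wild type, and record dimer fractions separately.
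5. Among candidates that remain near wild type across independent transfections, choose the two that form inclusions most consistently.

Keep your inclusion counts, since EGFP is still appropriate for imaging and for denaturing immunoblots.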